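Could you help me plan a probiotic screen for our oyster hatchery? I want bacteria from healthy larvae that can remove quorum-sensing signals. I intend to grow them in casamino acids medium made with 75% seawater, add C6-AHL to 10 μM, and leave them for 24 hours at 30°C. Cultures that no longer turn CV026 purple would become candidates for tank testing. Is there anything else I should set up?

The detail that matters is the day your signal would spend in seawater casamino acids medium. That medium can eliminate the CV026 response even when uninoculated, so you could fill your tanks with strains that do nothing to AHL. How it does this is still an open question.

Carry on growing the larval isolates in it, but change the incubation. Harvest each culture by centrifugation at 24 hours and discard the liquid. Take the cells up in 0.5 mL of 1× phosphate-buffered saline containing 10 μM C6-AHL, shake at 30°C overnight, and apply the supernatant to CV026. Bacteria that really degrade the signal have been found this way, though it can miss those whose enzyme leaves with the discarded liquid.

Alongside them, incubate an identical tube of buffer and signal without bacteria. It must give a strong halo before you read anything else. A faint one means checking your AHL, buffer and reporter and repeating the run.

Once that control passes, confirm degradation by the strains that lose the halo, and give tank space to the confirmed ones.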